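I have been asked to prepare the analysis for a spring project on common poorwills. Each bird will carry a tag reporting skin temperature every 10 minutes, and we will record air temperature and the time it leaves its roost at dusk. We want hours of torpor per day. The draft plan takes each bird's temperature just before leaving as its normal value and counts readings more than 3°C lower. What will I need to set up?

I need plots before totals. Some wild female little brown bats at a cool site read cold for days or until departure, which lowers their self-derived cutoffs and hides cold stretches. That isn't established for poorwills, but if it carries over I would undercount torpor.

I will plot each bird with air temperature and departures, marking its departure reading, mode and 80th percentile. Even that percentile sinks unless over about a fifth of readings are warm. If all three lie on the bird's own warm plateau, the draft stands. If only some do, I will use a warm one and show how totals change. If none does, I will check attachment, remove faulty readings and first try any warm spells as the reference, flagging birds without them. I will also report daily minima, which share any tag error.

My labmate asks, "Why do those bats read so cold, and does the answer change your plan?"

Long spells are probably extended torpor, though loose or air-cooled tags could explain some readings, particularly at departure. A cold reference spoils the cutoff either way. The cause does decide which readings I keep, so I will plot every bird and check the tags on cold ones.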